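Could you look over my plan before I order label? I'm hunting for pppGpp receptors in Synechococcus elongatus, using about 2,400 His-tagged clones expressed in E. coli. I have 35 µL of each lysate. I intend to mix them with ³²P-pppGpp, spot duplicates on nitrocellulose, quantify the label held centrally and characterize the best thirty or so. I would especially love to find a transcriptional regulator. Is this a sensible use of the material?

Make one change: replace the duplicate with a complete pass containing 100 µM unlabeled GTP. Your extracts carry E. coli GTP-binding proteins that also pick up pppGpp, and overexpressed cyanobacterial ones can broaden a plate's distribution. A selective regulator with a modest signal could miss your top thirty and never be examined again. GTP should damp the competing signals and give it a chance to show.

1. **Budget the lysate.** Commit 10 µL of every sample to each condition. Repeats come out of what remains.
2. **Run a pilot.** Test empty vector, a GTPase and an established selective binder both ways. You want GTP to reduce the first two while the last stays clearly above background. If it doesn't, try a concentration series.
3. **Run both passes.** To each aliquot, add 10 µL of approximately 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with GTP where assigned. Wait 10 minutes at room temperature and spot around 2 µL.
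4. **Quantify the spots.** Fraction bound is (inner signal − inner area × outer-ring signal per area)/total signal.
5. **Score each plate and condition alone.** Subtract the plate mean and divide by its standard deviation, keeping added controls out of both.
6. **Take everything above 2.5 in either pass.** Demanding agreement would lose both newly exposed binders and real targets that also bind GTP.
7. **Compare the passes.** Hits that survive or appear with GTP are your selective candidates, and those that disappear probably bind both. Check the underlying fractions, because reduced scatter can lift a score by itself.
8. **Purify the candidates.** Measure binding curves and challenge with unlabeled nucleotides. Include millimolar GTP, since surviving 100 µM doesn't prove selectivity in cells.

I can't predict how many proteins you'll gain. The evidence is narrow, the explanation is inferred and the dose hasn't been optimized. If your pilot shows little background, expect a smaller benefit.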